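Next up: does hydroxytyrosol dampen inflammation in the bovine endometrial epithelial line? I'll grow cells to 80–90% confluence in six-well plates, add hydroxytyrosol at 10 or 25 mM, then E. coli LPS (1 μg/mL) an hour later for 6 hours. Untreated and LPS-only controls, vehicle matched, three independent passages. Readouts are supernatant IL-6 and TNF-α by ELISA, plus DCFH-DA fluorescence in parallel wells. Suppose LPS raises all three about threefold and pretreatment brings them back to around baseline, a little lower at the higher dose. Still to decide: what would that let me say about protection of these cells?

The first thing I'd check is the concentration. Hydroxytyrosol at 10 to 25 mM is about 1.5 to 3.9 mg/mL, whereas cell protection is usually sought at roughly 10 to 100 μM, and toxicity often appears in the hundreds of micromolar. It is a catechol that oxidizes in culture medium to produce hydrogen peroxide and reactive quinones. Converting just 1% of your dose could yield roughly 100 to 250 μM peroxide. Over seven hours, substantial injury is likely, and a matched vehicle won't control for it.

That matters because all three readouts depend on functioning cells. Dead or metabolically arrested cells make little IL-6 or TNF-α, and DCFH-DA needs esterase activity and an intact membrane to generate and retain its signal. Losing about two thirds of the functional cells would turn a threefold rise into an apparent return to baseline, which is quite plausible at these doses. The slightly lower values at 25 mM fit greater toxicity just as well as stronger protection.

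Direct assay interference is a further possibility, since this much catechol could suppress probe oxidation, and its quinones could modify the cytokines. Washing reduces some of that, so I would rank it behind cell injury.

As planned, the result would not let you claim protection, and cytotoxicity or general cellular shutdown is the likelier explanation. Check whether mM was meant to be μM. If you really did mean mM, repeat at roughly 1 to 100 μM, including hydroxytyrosol-only wells, and measure viability at seven hours with and without LPS. Use live/dead cell counts and ATP, because hydroxytyrosol can directly reduce MTT-type reagents, and add a cytokine spike-recovery check. If the same suppression occurs at 10 or 25 μM with viability intact, you can say that pretreatment dampens LPS-induced cytokine release and oxidant signal in this line.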